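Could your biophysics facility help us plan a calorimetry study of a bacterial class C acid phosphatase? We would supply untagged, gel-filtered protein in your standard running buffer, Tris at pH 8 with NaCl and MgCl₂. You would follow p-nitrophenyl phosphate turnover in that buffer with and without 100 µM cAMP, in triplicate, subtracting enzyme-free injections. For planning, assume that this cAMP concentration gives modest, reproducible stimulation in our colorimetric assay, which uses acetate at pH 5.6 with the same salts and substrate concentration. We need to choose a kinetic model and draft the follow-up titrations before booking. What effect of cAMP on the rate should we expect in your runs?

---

The expectation depends on whether the stimulation belongs to the enzyme generally or to the conditions of the colorimetric assay. Salts and substrate concentration match, so neither explains a difference. Enzyme-free injections remove dilution heat, and buffer ionization mainly scales the signal, which can be calibrated by complete conversion. The important changes are pH and Tris.

Class C acid phosphatases work in two steps. The substrate first phosphorylates an active-site aspartate, and that intermediate then passes its phosphate to water or to an alcohol. With a good leaving group such as p-nitrophenol at acidic pH, the second step can limit turnover. The site also recognizes nucleosides, so cAMP could plausibly occupy the vacated pocket and speed breakdown of the intermediate. Modest stimulation therefore need not imply an allosteric site, and the same binding to free enzyme would compete with substrate.

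In the running buffer, the enzyme may use the buffer itself as a reactant. Tris is an amino alcohol that accepts phosphate from various phosphatases, and at millimolar concentration it could already provide a faster exit from the intermediate. Meanwhile, pH 8 should impair the acid catalysis that helps form the intermediate, lowering activity and possibly making the first step limiting. Both changes would leave less intermediate for cAMP to act on, while preserving its opportunity to block substrate binding.

The expectation is thus that stimulation will disappear, leaving little effect or, plausibly, weak inhibition at 100 µM cAMP. This is a mechanistic inference held with moderate confidence, and the size of any inhibition cannot be predicted. Draft the titrations as substrate series at several cAMP concentrations, using Michaelis-Menten kinetics with a competitive term retained only if the data need it. Before booking, repeat the colorimetric comparison in the exact Tris buffer. If stimulation is lost there, run the calorimetry in acetate at pH 5.6 to study activation.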